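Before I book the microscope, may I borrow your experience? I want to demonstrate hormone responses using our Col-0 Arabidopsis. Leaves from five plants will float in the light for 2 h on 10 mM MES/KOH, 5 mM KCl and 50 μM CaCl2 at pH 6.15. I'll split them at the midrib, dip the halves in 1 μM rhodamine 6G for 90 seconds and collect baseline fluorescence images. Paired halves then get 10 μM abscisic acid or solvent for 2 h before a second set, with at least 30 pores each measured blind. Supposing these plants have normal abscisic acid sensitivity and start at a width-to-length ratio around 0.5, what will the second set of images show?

The step worth thinking about is staining living guard cells before asking them to respond. Rhodamine 6G is a lipophilic cation that can accumulate in mitochondria and impair ATP production at sufficient doses. To spoil your demonstration, it would have to either block closure or shut the solvent controls almost as far as the hormone does. A 90-second dip at 1 μM is a small exposure for cuticle-covered tissue, and much of the retained dye should sit in the cuticle, pore ledges and walls. A slight change in response speed is possible, but is unlikely to conceal the effect of 10 μM abscisic acid after two hours.

Cutting and imaging could also cause some closure through wounding, drying or excitation light. Both halves receive that handling, however, and floating them keeps them hydrated. A starting ratio of 0.5 leaves plenty of room to see a response, while your low-potassium buffer with a little calcium will not hold the pores open against the hormone. Rinse after the dip, keep exposures short and return both halves to the same light.

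I would expect the second images to show clearly narrower pores in the abscisic acid halves, many reduced to slits, with little change in pore length. As a rough estimate, their mean ratio will fall to 0.2 to 0.3, while the solvent halves stay around 0.45 to 0.5. Some individual stomata will remain open, but the paired difference should be evident across your five plants. Go ahead and book the microscope.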